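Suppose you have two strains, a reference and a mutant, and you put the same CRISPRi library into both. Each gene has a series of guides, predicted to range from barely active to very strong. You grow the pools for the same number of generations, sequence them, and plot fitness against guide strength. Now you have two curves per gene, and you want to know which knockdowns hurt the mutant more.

You will be tempted to rank by the area between the curves, and for gently sloping curves that works. But picture a gene the cell can hardly spare. A little repression sends it almost to the floor. If the mutant needs it even more, where could you see that? Only at the far left, among the feeblest guides. A gap that spans a tenth of the axis shrinks tenfold when you average it.

So ask two questions of every gene. What is the mean gap, mutant minus reference? And what is the gap at zero predicted strength? Fit sigmoids that are free to start below zero, because a guide predicted to do nothing may still repress. Bootstrap both gaps, including replicate variation, and keep the gene if either 95% interval excludes zero. Your answer is the union of those lists.

How much will you gain? The evidence is limited, and if your weak guides are harmless, expect little. Check that several weak guides agree, then try them individually in both strains.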